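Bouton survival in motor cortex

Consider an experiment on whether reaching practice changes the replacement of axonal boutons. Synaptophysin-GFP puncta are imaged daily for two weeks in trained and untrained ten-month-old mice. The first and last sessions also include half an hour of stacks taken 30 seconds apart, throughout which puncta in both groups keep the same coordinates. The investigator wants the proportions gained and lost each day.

A hasty turnover estimate can mistake one relocated punctum for a loss and a gain. This happens in developing axons, where puncta of all sizes can move, split and merge within minutes. Here, however, the boutons are mature and hold their positions during rapid imaging, so ordinary daily matching is appropriate. Register consecutive stacks and pair puncta within a fixed radius that exceeds the alignment error. Divide the numbers gained and lost, separately, by the earlier day's count. Then compare the groups, treating each mouse as the independent unit.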